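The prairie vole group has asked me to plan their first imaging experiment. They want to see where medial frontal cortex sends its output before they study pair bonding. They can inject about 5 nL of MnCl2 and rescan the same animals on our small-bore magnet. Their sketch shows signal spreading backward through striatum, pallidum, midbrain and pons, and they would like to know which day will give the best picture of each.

I doubt that brightness will travel backward like a wave. Taking 5 mm/h as a rough transport speed, I get about two hours to cross a centimeter of pathway. What matters after that is whether delivery still outpaces removal, and so small a deposit should be nearly spent in a day.

My working guide is the mouse cingulate, whose distant target, the locus coeruleus, tends to be brighter at 6 h than at 24 h. The closer pallidum and nigra keep brightening, perhaps because the striatum stores plenty and hands it on. I will therefore pencil in the pons for the day of injection and those basal ganglia targets for the next.

The mouse evidence is modest and may not transfer, so I want pilot voles scanned beforehand and at 0.5, 3, 6, 12 and 24 h. After alignment and normalization, I will divide each regional mean by its half-hour value, subtract one and multiply by 100. If the cortex stays bright, or nearby ventricular fluid lights up, I will reconsider before fixing the schedule.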